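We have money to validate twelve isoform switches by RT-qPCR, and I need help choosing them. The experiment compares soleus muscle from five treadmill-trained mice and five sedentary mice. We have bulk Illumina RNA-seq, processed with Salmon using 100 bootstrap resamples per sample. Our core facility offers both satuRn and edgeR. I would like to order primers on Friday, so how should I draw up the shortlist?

Rank your candidates with edgeR's diffSplice after dividing each transcript's counts by its quantification overdispersion. Reads that fit several isoforms make estimates noisy, and uncorrected noise can win a place on your primer order.

With edgeR 4.6 and limma 3.64 or newer, load the samples through catchSalmon and calculate `catch$counts / catch$annotation$Overdispersion`. Put the result in a DGEList with gene identifiers, then run filterByExpr, normLibSizes and glmQLFit. Call diffSplice with those identifiers and the training coefficient. Take up to twelve significant transcripts from topSplice's t-tests, favoring those with a distinguishing junction. Keep the standard filter, because extra hits from lenient filtering are less dependable.

If the core also runs satuRn, send it raw estimates. Division benefits edgeR, limma and DEXSeq and does little for DRIMSeq, but it pushes false hits up satuRn's list. Don't require agreement, either, since satuRn misses most switches at five mice per group.

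Findings differ between labs. Before ordering, confirm that division brings ambiguous transcripts back toward the trend of biological coefficient of variation against abundance.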